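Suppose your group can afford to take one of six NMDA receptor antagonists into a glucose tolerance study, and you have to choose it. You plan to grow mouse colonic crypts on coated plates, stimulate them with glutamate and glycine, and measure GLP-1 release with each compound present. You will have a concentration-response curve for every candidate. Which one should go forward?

Your ranking depends on those crypts staying put. You'll want to unblock the receptors by leaving out magnesium, but established adherent crypts can detach rapidly without it. Weakened integrin binding is the likely reason, though chilling or pH drift could be responsible. So before screening, run spare wells through the whole assay at 0 and 1.2 mM Mg²⁺, handled identically, and count attached crypts before and afterwards. If only the magnesium-free wells lose crypts, try the lowest level they tolerate. If the screen needs zero magnesium, rank your compounds in GLUTag cells, which tolerate it.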